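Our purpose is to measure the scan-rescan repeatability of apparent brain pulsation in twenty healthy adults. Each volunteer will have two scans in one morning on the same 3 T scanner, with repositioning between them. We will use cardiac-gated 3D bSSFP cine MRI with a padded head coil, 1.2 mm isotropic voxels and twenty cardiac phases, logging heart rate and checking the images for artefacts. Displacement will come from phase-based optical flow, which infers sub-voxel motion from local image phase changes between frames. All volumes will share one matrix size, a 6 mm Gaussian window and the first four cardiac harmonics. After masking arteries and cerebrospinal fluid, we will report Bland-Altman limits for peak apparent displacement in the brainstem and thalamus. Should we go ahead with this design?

Brain tissue moves by roughly a tenth of a millimetre with each heartbeat, far less than a 1.2 mm voxel. That need not defeat the measurement, because a small shift changes local image phase in proportion to its size, and pooling over the Gaussian window suppresses noise. The window will blur neighbouring motion and may lower the peaks, but the matrix and filter are fixed, so both scans receive the same smoothing. A stable bias cancels in their difference, and the quantity claimed is only apparent displacement.

Flowing blood and cerebrospinal fluid change bSSFP intensity through the cycle, which optical flow can mistake for movement. Masking removes the strongest sources, although some influence may spread into the brainstem through the window. Off-resonance bands can also move after repositioning. Gross problems should appear in the artefact checks, while subtler changes are part of the variability that anyone repeating this protocol would encounter, and so belong within the reported limits.

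Temporal sampling could matter if the peak were poorly captured. Twenty phases can represent frequencies below the tenth harmonic, so the first four are comfortably sampled. Discarding higher harmonics rounds a sharp systolic peak similarly on both occasions. Heart rate may drift during the morning, but gating aligns the cycles and the log allows unusual differences to be interpreted. Padding limits bulk head movement.

Sample size sets how precisely the limits are known. The standard error of each limit is about the standard deviation of the differences multiplied by the square root of three divided by twenty, or 0.39 standard deviations. Each confidence interval therefore extends about 0.8 standard deviations either way, which is modest precision but adequate for describing same-session repeatability.

None of these concerns is likely to undermine the stated purpose, since each is controlled, shared between scans or properly counted as rescan variation. The design can go ahead as planned with good confidence.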